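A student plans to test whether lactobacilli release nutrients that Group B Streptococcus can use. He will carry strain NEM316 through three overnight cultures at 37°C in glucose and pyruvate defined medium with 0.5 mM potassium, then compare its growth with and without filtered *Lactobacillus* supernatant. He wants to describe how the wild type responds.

**Why might he not be testing the wild type?** Three cultures in this medium enrich NEM316 for mutants of the fatty acid synthesis repressor FabT, even when growth looks normal.

**How can he tell?** He should sequence *fabT* from whole assay cultures, the stock and parallel Todd Hewitt passages, looking for changed or double peaks. Single colonies can miss mixtures.

**What should he try first if only defined medium yields mutants?** He should preculture in Todd Hewitt, wash twice, switch media as the assay begins, and sequence again at its end.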